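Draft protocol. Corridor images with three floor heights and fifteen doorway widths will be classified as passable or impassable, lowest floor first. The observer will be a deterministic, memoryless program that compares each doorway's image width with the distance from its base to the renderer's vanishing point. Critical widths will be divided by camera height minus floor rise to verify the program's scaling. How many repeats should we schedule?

Comments. The fixed order would ordinarily invite carryover, but the program remembers nothing. The divisor also looks risky, since geometry is a doubtful substitute for an observer's own reference. Human viewers can locate eye level away from the vanishing point and shift it upward with the floor, inflating this ratio, so their eye heights have to be measured scene by scene.

That requires a reference free to depart from the geometry. This observer's reference is the vanishing point by definition, so the subtraction gives the very height it uses. Identical inputs also give identical answers, making repeats redundant.

1. Run each of the 45 images once.
2. Find the critical width for each floor.
3. Compare the geometric ratios as drafted.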